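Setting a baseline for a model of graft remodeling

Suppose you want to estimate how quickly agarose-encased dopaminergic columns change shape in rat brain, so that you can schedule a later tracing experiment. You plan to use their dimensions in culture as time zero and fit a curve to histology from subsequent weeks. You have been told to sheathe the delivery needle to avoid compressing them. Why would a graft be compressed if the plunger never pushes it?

**Cause.** The mechanism is unsettled. Open needles can core soft tissue, and gels buckle under end loads, so brain entering the bore may press on the graft. Loading and friction during release are other candidates, which a sheath would not be expected to address.

**Effect.** Open-needle delivery into rat brain occasionally compacts the aggregate and makes the axons wavy, as judged from a small amount of qualitative histology. The damage is there immediately, so your curve would count it as remodeling.

**If it persists with a sheath.** Image grafts before loading and after release into medium. They should look unchanged if handling is sound. Any new compression means you need to correct loading or release.

**Action.** Heat-seal one end of 2 cm of Isoplast 2510 tubing (559 µm inner, 686 µm outer diameter). Cut the seal back to 0.5 mm, slit it lengthwise three times, and fit the tube over the loaded needle (534 µm outer diameter). At depth, secure the needle, lift the sheath to break it open, and remove both over a stationary plunger. Build the curve from grafts delivered this way.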